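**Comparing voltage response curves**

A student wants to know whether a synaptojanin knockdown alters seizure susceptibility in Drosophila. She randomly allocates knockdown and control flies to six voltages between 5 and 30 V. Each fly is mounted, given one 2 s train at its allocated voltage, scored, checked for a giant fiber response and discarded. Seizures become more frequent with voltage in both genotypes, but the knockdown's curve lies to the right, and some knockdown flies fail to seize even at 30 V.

Dismissing this shift as an artifact of earlier stimulation would be a mistake. That concern arises when one fly climbs through several voltages, because weak trains may protect it against later ones, and more so in some genotypes. Here each fly received a single train, so no additional schedule is needed. Fit the usual logistic regression of seizure outcome on voltage and genotype, check the fit, and report each genotype's voltage for 50% seizures with its confidence interval. A clear rightward shift supports lower susceptibility in the knockdown.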